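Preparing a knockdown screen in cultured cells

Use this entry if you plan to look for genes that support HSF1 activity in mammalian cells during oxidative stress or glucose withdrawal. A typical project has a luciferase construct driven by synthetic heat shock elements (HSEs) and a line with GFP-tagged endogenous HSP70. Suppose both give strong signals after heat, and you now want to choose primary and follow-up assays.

1. Do not assign a confirming assay on the strength of heat. In budding yeast strain BY4741, synthetic and native protein reporters that agree on heat can disagree on other stresses, for unknown reasons. Peroxide, for example, can induce just the synthetic one. Even in yeast, labs see different things, so treat this as a risk to check in your line.

2. Run both reporters in three unperturbed cultures. Include a matched mock, heat, and two doses of your stress, each read early and late. These few days matter most, because an assay that cannot see the normal response cannot confirm its loss.

3. Match the screen's confluence and growth state, and choose treatments that your line tolerates. Yeast can lose heat and peroxide responses in stationary phase, so avoid assuming that a result carries over between growth states.

4. Investigate flat readings. When only heat works, measure target mRNA before reporting no detectable activation, since a protein assay can miss a transcriptional response. When heat also fails, inspect cell density and the assay.

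5. Hold a response in one reporter as a candidate. Start by trying target mRNA measurements and mutation of the responding promoter's HSEs. Another regulator could be responsible, and the flat reporter could be right. A response that the mutation leaves intact should not be assigned to HSF1.

6. Arrange a second stress for knockdowns that lose the signal, to show that their reporter can still work. Do not treat heat as infallible. In BY4741, the synthetic lacZ reporter needs SIR2 for heat and YAP1 for peroxide, and losing either gene spares the other response.

7. Write down the hit rule. Where both assays detect your stress at one shared dose, time and growth state, require both. Where only one does, screen with it and do not let the other remove hits.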